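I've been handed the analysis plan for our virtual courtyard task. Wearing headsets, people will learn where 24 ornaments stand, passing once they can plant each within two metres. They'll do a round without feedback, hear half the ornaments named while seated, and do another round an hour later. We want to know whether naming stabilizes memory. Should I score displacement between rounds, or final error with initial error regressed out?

What catches my eye is that a learner can be consistently wrong and still pass. On flat screens, tolerated offsets become part of what people remember, and a reminder with no spatial content probably keeps them there.

Our names carry no spatial content either. If an unnamed ornament starts 1.4 metres off and shifts half a metre sideways, its error grows by only about 9 centimetres. Regression on distances can't restore the missing direction, so I might conclude that naming does nothing when it prevents exactly that shift. Still, walking among landmarks isn't dragging icons, and this is only a suspicion for our task.

I'll write the check into the plan. After removing likely first-round guesses, and before looking at conditions, I'll ask whether mean displacement is below mean final error for most people. If so, displacement from their own first placements is primary, compared between named and unnamed ornaments matched on initial error. If not, the offsets may be mostly placement noise, and I'll use error. Both scores go in the report.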